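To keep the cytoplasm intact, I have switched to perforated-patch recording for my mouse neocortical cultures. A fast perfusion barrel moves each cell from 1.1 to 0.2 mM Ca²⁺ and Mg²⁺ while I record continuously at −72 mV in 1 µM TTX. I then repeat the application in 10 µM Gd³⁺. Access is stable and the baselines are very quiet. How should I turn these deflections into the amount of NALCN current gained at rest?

You will need more voltages. Even a quiet trace can sum two currents: NALCN and a voltage-dependent outward current that low divalents recruit and Gd³⁺ also inhibits. The latter remains unidentified, and you cannot assume perforated patch avoids it.

During each baseline and application, insert 50 ms commands covering −100 to −50 mV every 10 mV, with leak subtraction disabled. Measure the last 5 ms. Subtract the divalent response in Gd³⁺ from the response without it to obtain D(V).

Your deflections suffice if D is linear and projects to reversal near 0 mV. A much more negative reversal means NALCN is being masked. Then use the most trustworthy point, −100 mV, and correct for driving force: the resting gain is about 0.72 × D(−100). This requires D(V)/V to settle at the negative end. If it keeps changing, try lower voltages and withhold the estimate.

Quote the net deflection too, and say that the true gain could exceed your scaled one. The calculation treats NALCN as ohmic, but in cell lines its conductance can fall with hyperpolarization. Inward current that decays during a command is a warning sign.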